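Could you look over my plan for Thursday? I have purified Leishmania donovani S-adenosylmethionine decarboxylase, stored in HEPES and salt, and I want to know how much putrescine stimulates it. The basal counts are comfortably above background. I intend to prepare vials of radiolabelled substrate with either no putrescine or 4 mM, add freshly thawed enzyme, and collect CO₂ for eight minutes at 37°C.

First give the enzyme about two hours at 37°C without substrate, in capped tubes with and without putrescine. Then start with warm substrate, keeping putrescine constant, and compare blank-corrected linear rates. The T. brucei counterpart appears to activate slowly even with millimolar putrescine, so your eight minutes could substantially understate the response. Your protein may behave differently, so try waits of 0, 30, 60, 120 and 180 minutes in both arms. Work at the plateau, skip the wait if stimulation is immediate, and shorten it if basal activity drops.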